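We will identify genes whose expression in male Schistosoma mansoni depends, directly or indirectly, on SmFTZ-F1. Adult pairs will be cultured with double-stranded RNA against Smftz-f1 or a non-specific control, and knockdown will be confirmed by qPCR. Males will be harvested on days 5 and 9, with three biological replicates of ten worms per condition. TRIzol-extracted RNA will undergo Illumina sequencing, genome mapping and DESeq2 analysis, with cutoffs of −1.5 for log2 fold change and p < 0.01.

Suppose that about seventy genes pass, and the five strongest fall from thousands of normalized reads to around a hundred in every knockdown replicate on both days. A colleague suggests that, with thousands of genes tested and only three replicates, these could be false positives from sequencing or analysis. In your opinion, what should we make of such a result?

Let's follow a male worm. He spends days in culture taking up double-stranded RNA while his SmFTZ-F1 runs down. He is then separated from his partner, rinsed and lysed, and TRIzol fixes his expression as it stands. Culture and separation may stress him, but control males go through both, and minutes of handling are very unlikely to remove over 90% of an abundant transcript in one group only.

Could chance do it? Testing roughly 10,000 genes at an unadjusted p < 0.01 could give about a hundred hits before the fold-change filter, so our colleague has a point about the marginal genes. But we have drops of roughly tenfold or more, at well-measured counts, in every replicate on two days. Counting noise is around 10% even at a hundred reads, and both groups share the same mapping.

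Might he simply be ailing by harvest? That could add indirect changes, but the drop is already there on day 5, and general collapse should disturb far more than seventy genes.

We should treat the five as real, strong responses to knockdown, very likely dependent on SmFTZ-F1 directly or indirectly, and rank the rest by adjusted p-value. A second, non-overlapping dsRNA would confirm specificity, and in situ hybridization would show whether the expressing cells fall silent or disappear.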